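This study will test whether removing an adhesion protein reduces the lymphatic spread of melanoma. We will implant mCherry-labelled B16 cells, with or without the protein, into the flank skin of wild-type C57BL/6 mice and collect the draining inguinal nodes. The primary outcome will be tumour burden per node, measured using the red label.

Red signal will not be equated with burden. With tdTomato-labelled EO771 tumours in female C57BL/6 mice, reporter accumulates on follicular dendritic cell (FDC) networks however well the tumour spreads, which inflates burden and can conceal group differences. FDCs lack CD45, so a CD45-negative gate is no safeguard. Whether mCherry from melanoma behaves likewise needs checking.

Nodes will be collected at matched primary tumour sizes, with time since implantation recorded. They will be fixed, cryosectioned at three or more levels, and stained for CD21/35 to mark FDCs, IgD to outline follicles, and DAPI.

Several nodes per group will first be imaged identically to nodes draining unlabelled tumours. We will confirm that networks are visible and that identically processed labelled tumour still fluoresces. Network signal above the unlabelled control will be excluded. If the networks match that control, FDC exclusion will be dropped. Macrophage signal will be checked and excluded in either case.

Although section scoring has not been benchmarked against bulk fluorescence or cytometry, our endpoint will be the number of intact, nucleated, mCherry-filled, CD21/35-negative cells.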